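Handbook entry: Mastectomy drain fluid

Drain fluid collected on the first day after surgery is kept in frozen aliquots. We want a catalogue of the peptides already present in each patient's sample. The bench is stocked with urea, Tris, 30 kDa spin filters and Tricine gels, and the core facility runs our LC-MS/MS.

1. Combine 100 µL of fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, including RapiGest at 0.05% final, or alternatively 0.1% trifluoroacetic acid. Never omit the additive in routine preparations, because plain urea yields fewer bands and fewer identifications. Smaller fluid volumes also cost identifications.
2. Allow 30 minutes at room temperature for extraction.
3. Remove large proteins on a buffer-rinsed 30 kDa regenerated cellulose filter at 14,000 g for 30 minutes. Wash residual peptides through with 100 µL of extraction buffer and pool.
4. Silver-stain 22 µL beside 1 µL of unfiltered fluid on a 10–20% Tricine gel. A sparse lane may reflect extraction, so compare urea with and without each additive before interpreting it.
5. Add 5 µL of 10% formic acid to 80 µL, desalt on StageTips and submit undigested, preserving the natural ends. Request nonspecific cleavage, a 1% false discovery rate, and variable methionine oxidation and deamidation.
6. Repeat preparations and injections, since matching gels can conceal differing peptide lists.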